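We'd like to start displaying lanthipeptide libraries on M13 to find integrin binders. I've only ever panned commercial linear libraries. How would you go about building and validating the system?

I'd use a phagemid with the leader and core fused to the C-terminus of pIII, and coexpress ProcM from a compatible plasmid. ProcM tolerates diverse cores, and this orientation keeps the peptide in the cytoplasm, where the enzyme works, before phage assembly. N-terminal display with Tat export is the alternative if you need to remove the leader or expose a free N-terminus.

- Validate one clone first. Put a factor Xa site inside the ring and an HA tag beyond it, then check by phage ELISA that the tag survives digestion and reduction. The tag is part of ProcM's substrate, and the highly charged FLAG can prevent ring formation when placed nearby. Include no-enzyme and Cys-to-Ala controls, and confirm modification of a soluble version by mass spectrometry.
- Run a mock selection, spiking an RGD-containing clone into control phage at 1 in 10,000, and look for enrichment over two rounds.
- Fix the ring-forming residues and randomize five or six positions with NNK codons, with or without a fixed RGD. Aim for 100 million transformants or more, using an amber suppressor such as TG1.
- Pan for three or four rounds, lowering the integrin from about 100 to 10 nM. Use Tris-buffered saline with 1 mM each of magnesium and manganese, and elute with EDTA or a competing ligand.

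Unlike commercial libraries such as Ph.D., this needs helper phage and ProcM selection at every amplification. Linear RGD peptides also bind integrins, so retest every hit made with and without ProcM.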